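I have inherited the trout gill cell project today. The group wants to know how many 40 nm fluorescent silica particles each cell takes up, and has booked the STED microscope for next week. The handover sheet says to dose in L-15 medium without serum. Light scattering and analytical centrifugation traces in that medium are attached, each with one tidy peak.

Those traces cannot tell me what happens at a membrane. Without serum, silica can gather there into micrometre-sized lumps that would saturate our photodiodes. If I dimmed the laser I would lose single particles, and watershed would still have no dips to split. So I will dilute the stock freshly into medium with 10% serum and label my counts accordingly. I don't know how well this carries over to fish cells, so I will image one exposed coverslip first. Separate spots mean I can proceed, and lumps mean trying a lower dose.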